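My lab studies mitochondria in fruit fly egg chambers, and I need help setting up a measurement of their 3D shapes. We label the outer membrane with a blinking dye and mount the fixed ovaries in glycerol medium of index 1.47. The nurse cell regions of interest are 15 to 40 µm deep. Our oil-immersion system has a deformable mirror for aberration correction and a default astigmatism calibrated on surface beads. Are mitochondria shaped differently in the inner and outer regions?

A quick reconstruction could wrongly show flatter mitochondria deeper inside. The mirror leaves higher-order spherical aberration that grows with depth and makes astigmatic spots rounder, so the bead calibration underestimates heights. Rescaling cannot restore the lost precision.

Instead, apply more astigmatism as you go deeper. Simulate spots across 15 to 40 µm with your optics and indices, refocusing and removing only the corrected modes. At each depth, select the amplitude whose wx − wy curve matches the beads, and add it after correction. Before comparing shapes, check that overlapping planes agree in your ovaries.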